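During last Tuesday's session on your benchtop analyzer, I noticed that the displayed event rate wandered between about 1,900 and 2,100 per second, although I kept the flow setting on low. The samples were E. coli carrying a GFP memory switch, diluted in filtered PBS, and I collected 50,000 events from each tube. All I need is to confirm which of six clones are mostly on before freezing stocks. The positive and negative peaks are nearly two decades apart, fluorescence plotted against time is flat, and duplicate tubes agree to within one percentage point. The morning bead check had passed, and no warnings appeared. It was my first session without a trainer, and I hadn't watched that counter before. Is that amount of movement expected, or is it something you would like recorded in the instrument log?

Yes, that amount of movement is expected, and it doesn't need recording beyond your usual session entry. A rate of 1,900 to 2,100 per second is only 5% either side of the average. The low setting controls how fast liquid moves, but cells arrive at random, and at 2,000 per second that alone moves a one-second count by up to about 90 either way most of the time.

Your other observations confirm that the run was sound. Flat fluorescence against time is the best evidence of stable flow, and the passed bead check and close duplicates back it up. With 50,000 events and peaks nearly two decades apart, you can put a gate in the gap, apply it to all six clones and freeze the ones that are mostly on. There is no need to rerun anything. Note each clone's percentage with its stock record, so you have a baseline for checking the switch after thawing.

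In future sessions, we would want to hear about a rate that falls steadily, drops toward zero or surges repeatedly, especially with steps or gaps in the time plot. That usually means a partial clog or air in the line, so check that the tube hasn't run low, run the cleaning cycle and log what you saw.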